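A speech scientist would naturally assume that software set to cancel vowel variation delivers none to the speaker's headphones. Yet much can remain, probably through tracking and filtering errors. Speakers who keep correcting themselves may therefore still be relying on hearing.

A microbiologist might likewise expect that cutting the supply of a surface sugar would protect E. coli from an antibacterial protein that needs it. The cells leak potassium almost as usual, possibly because enough sugar persists. Both would mistake incomplete removal for evidence of independence.

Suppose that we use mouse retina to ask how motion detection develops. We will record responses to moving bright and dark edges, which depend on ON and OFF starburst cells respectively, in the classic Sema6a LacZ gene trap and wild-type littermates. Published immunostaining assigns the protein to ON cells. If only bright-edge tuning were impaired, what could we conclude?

Once again, we would be arguing from something that survives a manipulation of unmeasured completeness, and it might be surviving on what was left. The cassette corresponds to the cancelling software or the blocked supply, any normally spliced message to the remainder, and dark-edge tuning to the persistent response. We could wrongly propose a separate developmental program for the OFF pathway.

We may conclude only that this allele produces no detectable dark-edge defect. For all its striking phenotypes, the trap apparently preserves enough function to spare OFF arbors, which do shrink in juvenile nulls. Whether tuning suffers too requires its own test. Record from germline deletion mice at matched age and background, after confirming protein loss by western blot. And check OFF expression with a tagged allele across development, imaging whole cells, since a section through the soma can miss protein near the dendrites.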